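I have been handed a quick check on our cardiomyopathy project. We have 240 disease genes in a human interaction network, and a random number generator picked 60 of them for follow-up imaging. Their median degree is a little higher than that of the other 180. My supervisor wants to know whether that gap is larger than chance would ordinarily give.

Do I need controls matched on function? They matter when membership of a list depends on biology, as when disease genes concentrate in processes with distinctive connectivity and are compared with the whole network. Here a random number generator decided membership, and both groups came from the same disease list. Any functional imbalance is part of the chance variation I am testing.

I will use an ordinary permutation test: draw 60 of the 240 uniformly 10,000 times, recalculate the difference in median degree, and report the fraction of absolute differences at least as large as ours.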